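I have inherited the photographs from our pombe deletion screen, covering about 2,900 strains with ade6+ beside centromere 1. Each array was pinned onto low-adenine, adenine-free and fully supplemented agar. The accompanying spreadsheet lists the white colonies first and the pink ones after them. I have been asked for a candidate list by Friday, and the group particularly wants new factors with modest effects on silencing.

The request for modest effects matters, because that is where colour performs poorly. Either readout should catch severe mutants, but I expect middling growth to be several times richer in known silencing genes than middling colour. I will therefore sort the adenine-free colonies into strong, intermediate, barely above wild type and wild type, and submit the top two groups whole. They need not look pale, and pinkness earns no extra slots. This rule has had little testing, so I will check each group's proportion of known genes before Friday.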